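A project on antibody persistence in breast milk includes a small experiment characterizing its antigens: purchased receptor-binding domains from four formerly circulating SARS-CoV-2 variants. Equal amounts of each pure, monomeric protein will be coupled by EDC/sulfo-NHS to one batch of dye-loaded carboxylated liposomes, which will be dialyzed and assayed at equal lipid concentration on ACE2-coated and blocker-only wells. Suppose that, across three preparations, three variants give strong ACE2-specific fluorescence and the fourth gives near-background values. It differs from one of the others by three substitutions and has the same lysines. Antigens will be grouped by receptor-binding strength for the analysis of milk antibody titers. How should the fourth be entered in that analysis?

The assay reports how many liposomes remain on an ACE2 surface after washing. That depends on the intrinsic affinity of the domain, but also on how much protein was coupled and how much of it remains folded and accessible. Equal protein input and equal lipid fix neither of these last two quantities.

Some explanations can be set aside. A shared liposome batch makes differences in dye loading unlikely, and the three positive variants show that the ACE2 coating and the chemistry work. Three preparations argue against a handling slip, although they would faithfully reproduce a bad protein lot or a systematic coupling problem.

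Identical lysines might seem to guarantee equal coupling, but they only provide the same potential attachment sites. Reaction with a negatively charged surface, in competition with ester hydrolysis, depends on how the protein approaches and adsorbs. Three substitutions can alter local charge or stability enough to change the yield, turn the binding face toward the membrane or promote unfolding. Nor does a pure, monomeric protein have to be active.

Three substitutions could also abolish binding in an arbitrary mutant. This domain, however, comes from a variant that circulated in people, which required functional ACE2 binding. Circulating variants differ in affinity, but a liposome carrying many active copies should be retained through avidity even if each binds several times more weakly. Near-background fluorescence therefore fits a defective conjugate or reagent much better than it fits the variant's biology, and entering it as a weak binder would risk building an artifact into the milk antibody comparison.

The fourth antigen should be entered as binding strength undetermined, with its titers retained but left out of the grouped comparison for now. Groups should then be assigned from ACE2 affinities measured on all four unconjugated proteins, for example by biolayer interferometry.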